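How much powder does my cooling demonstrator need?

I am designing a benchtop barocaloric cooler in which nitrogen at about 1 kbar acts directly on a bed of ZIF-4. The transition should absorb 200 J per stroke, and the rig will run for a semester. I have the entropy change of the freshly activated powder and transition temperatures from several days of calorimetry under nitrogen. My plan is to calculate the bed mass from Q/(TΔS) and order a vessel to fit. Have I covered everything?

Best answer: Hold the order, because that bed could be roughly ten times too small. Your entropy value belongs to fresh powder. Hours in compressed nitrogen can lastingly raise the transition by tens of kelvin and stop much of the material from switching. Some becomes a dense polymorph, which pumping is unlikely to restore.

Expose fresh portions at working pressure for progressively longer periods, and scan each over a broad range at ambient pressure until the peak stops changing. Allow about a day or more. Then use diffraction above and below the transition to find the active mass fraction, f = 1 − w(dense) − w(untransformed).

Size the bed with m = Q/[TΔS(total)], using the exposed powder's entropy change per total mass, and confirm the heat with isothermal pressure sweeps at your operating temperature. ΔS(total)/f describes only the working crystals and would undersize the bed again. Choose that temperature from pressurized points alone.

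Storage and cycling can cut the heat substantially further. Lifetime evidence is thin and reactivation is untested, so retest an aged portion before committing.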